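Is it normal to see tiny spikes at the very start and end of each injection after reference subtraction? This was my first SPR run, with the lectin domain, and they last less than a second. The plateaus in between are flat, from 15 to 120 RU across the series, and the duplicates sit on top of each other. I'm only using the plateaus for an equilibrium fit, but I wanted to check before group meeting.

Yes, that's normal, and it won't affect your equilibrium fit. The sample reaches the reference and active flow cells a fraction of a second apart, so the bulk refractive index step briefly fails to cancel when you subtract one from the other. Flat plateaus and overlapping duplicates are just what you want.

Go ahead and average about five seconds of each plateau, ending a few seconds before the injection stops. Subtract a buffer blank if you have one, and fit response against concentration. The KD is best defined when that curve bends towards saturation, with your top concentration several times the fitted value.

For group meeting, show the sensorgrams with the spikes left in, next to the binding curve. If anyone asks, they come from the timing offset between flow cells and lie outside the fitted region.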